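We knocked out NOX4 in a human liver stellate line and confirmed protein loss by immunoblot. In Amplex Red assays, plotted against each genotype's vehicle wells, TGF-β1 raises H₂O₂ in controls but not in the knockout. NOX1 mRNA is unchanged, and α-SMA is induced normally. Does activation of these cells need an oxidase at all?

Measured H₂O₂ sums all sources, and fold change divides away the baseline. A flat response can therefore conceal increased output. NOX1 can supply it at unchanged expression while its partner p22phox rises, although that causal link is unproven.

To recover the baseline, calculate H₂O₂ / (mg protein × hours) for both genotypes, with and without TGF-β1. High, flat knockout output suggests another source. Immunoblot p22phox and NOX1's other partners, then transiently silence NOX1 in the knockout. If both H₂O₂ and α-SMA induction fall, activation still needs an oxidase. Laboratories report mixed results, so check your own line.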